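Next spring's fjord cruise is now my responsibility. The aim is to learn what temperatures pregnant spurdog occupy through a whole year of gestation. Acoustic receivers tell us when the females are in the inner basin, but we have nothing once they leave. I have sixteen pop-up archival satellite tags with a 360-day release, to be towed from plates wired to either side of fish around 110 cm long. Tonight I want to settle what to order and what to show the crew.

Everything depends on what tissue holds the wires. Instinct tells me to steer clear of the fin spine and use the flesh toward the back of the first dorsal. There is little muscle there, though, and wires inch through it, probably under drag, until the entire rig falls off. That would give me some six or seven months of temperatures. Even a mount known to be reliable for half a year would not reassure me. I need one wire through the cartilage at the spine's base.

First, I'll order plastic plates of about 45 × 10 × 2 mm, 3 mm silicone for pads, 0.8 mm stainless steel wire, 1 mm braided nylon and hollow needles.

Second, I'll cut open a dead female of about 110 cm with the crew watching. Nobody has fixed an exact depth, so we need to see where the cartilage lies and how far below it the vertebral column runs.

Third, on deck, we'll find the spine at the leading edge of the first dorsal and hold a pad and plate on each side below the fin, with the front holes over the spine's base.

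Fourth, we'll push the front needle right across, through the cartilage where the spine originates, missing both hard spine and vertebrae. It should be stiffer going than muscle. I'll supervise this step on every fish.

Fifth, the rear needle goes parallel through the muscle under the fin, one hole spacing aft. We'll pull the wires through and make the plates fast.

Sixth, we'll set the nylon loop so that the tag streams clear of the fin with little slack to tangle.

The case for this anchor rests on few animals and stops at one year, so I'll audit our outcome. I'll sort premature endings into shedding, recapture, sensor failure and constant-depth release, which may mean death. I'll also collect every tag I can reach and examine recaptured females for displaced wires. If a tag comes up early complete with harness and plates, I'll suspect that the tissue gave way.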